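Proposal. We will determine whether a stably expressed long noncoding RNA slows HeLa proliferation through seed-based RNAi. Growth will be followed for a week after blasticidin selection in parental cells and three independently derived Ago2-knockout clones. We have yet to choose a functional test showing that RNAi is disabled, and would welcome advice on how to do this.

Review. Clonal quirks are the usual objection, but three independent clones answer it.

My concern is that one part is removed while only the end result is scored. Any alternative route can then preserve that result. Thus annexin A2 on cultured endothelial cells still gets clipped when plasmin is inhibited, because another protease leaves a nearly identical fragment. Here the other Argonautes could maintain seed repression, and you would wrongly discard RNAi.

A transfected siRNA cannot settle this. In HCT116, it can fail without Ago2 while expressed shRNAs stay active. Evidence across labs is inconsistent, so HeLa needs its own test. Express at least two known seed-acting shRNAs and a scrambled control with your transcript's vector, selection and schedule. Verify expression and compare within each clone. Claim evidence against RNAi only if those shRNAs stop working while your transcript still slows growth.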